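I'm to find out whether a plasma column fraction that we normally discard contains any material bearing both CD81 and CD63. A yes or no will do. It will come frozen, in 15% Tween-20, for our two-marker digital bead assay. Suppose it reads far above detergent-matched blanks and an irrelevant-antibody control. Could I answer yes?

I'd be measuring after a destructive treatment, and signals can outlast their source. Tuberculosis bacteria keep their viability staining even once formaldehyde has killed them. Here, Tween-20 can nearly triple the reading, probably by splitting vesicles into pieces with both markers. That would spoil a negative control or a count of intact vesicles.

But I'm only asked about presence. Any fragment carrying both proteins came from material in that fraction, and splitting can't produce fragments from nothing. The matched controls already account for signal from the detergent or from sticky beads.

I could answer yes. I'll run the sample as supplied and, given that result, report that double-marked material is present.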